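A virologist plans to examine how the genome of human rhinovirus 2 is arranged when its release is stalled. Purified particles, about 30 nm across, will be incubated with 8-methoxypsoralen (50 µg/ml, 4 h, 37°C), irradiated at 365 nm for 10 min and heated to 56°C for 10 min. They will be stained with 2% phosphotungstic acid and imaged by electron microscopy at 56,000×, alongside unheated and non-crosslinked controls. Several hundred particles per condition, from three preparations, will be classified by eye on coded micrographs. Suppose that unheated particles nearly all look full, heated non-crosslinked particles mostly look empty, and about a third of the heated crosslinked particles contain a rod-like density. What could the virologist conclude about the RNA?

The controls differ from the test particles in more than crosslinking. Unheated capsids largely exclude stain, while heated non-crosslinked capsids admit it but have lost their RNA. Only the heated crosslinked particles are likely to contain both stain and much RNA, so an effect of staining on that RNA would not automatically cancel.

Could staining nevertheless make the rods? Uneven filling or collapse of the shell would have to mimic a rod in a third of these particles while sparing the empty ones, which were heated, stained and dried alike. That is unlikely. Compaction of retained RNA is harder to exclude, but phosphotungstate is anionic and has little tendency to bind and condense RNA as cationic uranyl stains can. Assuming the usual neutralised stain, acid-induced uncoating is also unlikely, and the full unheated particles support that. Drying could alter a rod's dimensions, but it is a less convincing explanation for a recurring elongated body in place of diffuse material or irregular clumps.

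The other difference is the psoralen treatment itself. Crosslinks tie together paired RNA segments, so they may shape the structure as well as trap it. Full-looking unheated crosslinked particles argue against gross damage beforehand, but reveal little about their internal arrangement. This leaves the description of stalled particles intact, while limiting extrapolation to normal uncoating.

The virologist could reasonably conclude that crosslinking impedes heat-triggered release and that, in about a third of particles, the retained RNA most likely forms a condensed, rod-like structure. That fraction is approximate, since end-on rods may be missed. The images would not establish how much RNA remains, which end exits first, or whether the same structure occurs during infection. Cryo-EM of unstained particles would confirm the shape, and I would expect the rods to persist.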